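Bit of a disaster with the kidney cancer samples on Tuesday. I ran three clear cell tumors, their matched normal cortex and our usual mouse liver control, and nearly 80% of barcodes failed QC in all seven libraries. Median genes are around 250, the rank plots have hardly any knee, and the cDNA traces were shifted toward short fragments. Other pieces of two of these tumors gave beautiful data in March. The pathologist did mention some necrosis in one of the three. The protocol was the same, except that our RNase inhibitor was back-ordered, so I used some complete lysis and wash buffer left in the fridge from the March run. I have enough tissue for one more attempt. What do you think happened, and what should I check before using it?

My best bet is RNA degradation during the prep, caused by the old buffer. RNase inhibitor and DTT lose activity once diluted and stored, and buffers containing BSA can grow microbes. The failed mouse liver points to something shared, and necrosis in one tumor cannot explain all seven libraries.

Two other causes are worth considering. The tissue could have thawed, if the liver was stored or carried with it, in which case you need pieces stored elsewhere. Less likely is a bad reverse transcription reagent or a chip problem, which calls for fresh reagents and a check of the emulsions.

Before touching the remaining tumor, I would do the following:

- Check the freezer log, and ask whether anyone else's run with the same kit worked.
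- Prepare liver nuclei with old and fresh buffer side by side, hold them on ice for your usual prep time, and run RNA from both, alongside RNA extracted directly from the tissue. Degradation only in old buffer confirms the cause, while degraded tissue RNA points to storage. Nuclei have weak ribosomal peaks, so compare fragment sizes rather than relying on RIN.
- Take the fresh liver prep through cDNA amplification. You want a trace like March's, typically peaking around 1 to 2 kb. Short cDNA from intact RNA implicates the kit.

Once the liver passes, check a shaving from each human specimen without letting the rest thaw. A RIN of about 7 or above is reassuring, and an H&E section will help you avoid the necrosis.

For the real attempt, make buffers that morning and add inhibitor just before use, at your March concentration (usually 0.2 to 1 U/µL), including in the washes and final resuspension. Keep everything on ice and process one tumor first, checking its cDNA before committing the others.

If your inhibitor is still unavailable, borrow some or validate another supplier's on liver. The tissue will keep at minus 80 while you wait.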